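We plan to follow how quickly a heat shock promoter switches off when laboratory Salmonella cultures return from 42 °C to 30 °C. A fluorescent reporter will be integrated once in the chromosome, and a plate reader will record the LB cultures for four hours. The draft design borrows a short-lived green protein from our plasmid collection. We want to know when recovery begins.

The reporter will be mNeonGreen with the ASV degradation tag, whose signal halves in about an hour once translation stops. Plasmid performance will not guide this choice. In at least one Salmonella strain, the faster AAV and LVA tags work on plasmids but leave a single chromosomal copy undetectable by plate reader, even with a strong promoter. Because results differ between labs, we will first compare untagged, ASV and AAV versions at our locus against nonfluorescent cells. If ASV is visible and fades fast enough to time recovery, we will proceed with it.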